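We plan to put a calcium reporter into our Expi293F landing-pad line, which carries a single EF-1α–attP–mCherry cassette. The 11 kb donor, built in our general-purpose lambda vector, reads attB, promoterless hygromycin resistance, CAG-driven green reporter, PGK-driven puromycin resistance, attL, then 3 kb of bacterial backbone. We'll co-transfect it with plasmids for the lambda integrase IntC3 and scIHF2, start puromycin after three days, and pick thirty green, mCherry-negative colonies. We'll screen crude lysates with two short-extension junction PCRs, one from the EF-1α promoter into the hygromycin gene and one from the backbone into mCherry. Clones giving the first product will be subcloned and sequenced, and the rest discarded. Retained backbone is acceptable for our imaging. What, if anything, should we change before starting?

Trace the intended reaction first. When donor attB meets genomic attP, the hygromycin gene lands behind EF-1α, and the backbone ends up beside the now promoterless mCherry. The cells become green, lose red, resist puromycin and give both PCR products.

Three days before selection seems reasonable. Much earlier would cut into recombination time, while much later would add little as the integrase plasmid dilutes away. Leftover mCherry and free donor should fade while colonies grow, and purely random integrants should generally stay red.

But the donor also carries attL. IntC3 has relaxed requirements compared with wild-type integrase, so you cannot assume that site is inert. If attL recombines with attP, the same circle opens at a different point. The order becomes EF-1α, backbone, attB, hygromycin gene, reporter, puromycin gene and mCherry. Because the reporter and puromycin gene have their own promoters, these colonies would look just like the intended ones.

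Now the extension time matters. A long extension might cross the extra 3 kb between EF-1α and the hygromycin gene, but a short one on crude lysate will probably give nothing. The second PCR also fails, because the backbone is now about 8 kb from mCherry. You would discard clones with an intact reporter at the correct locus, whose backbone you have already said is acceptable.

Hygromycin selection would enrich the intended arrangement, but would probably kill these useful clones too. Deleting attL would work, at the cost of rebuilding a serviceable donor. Recombination between the donor's own sites could remove the backbone, but subsequent entry through attB would still pass your first PCR.

I would keep the donor and selection, and change the screen. Add a short PCR from EF-1α into the backbone end adjoining attL, and keep clones positive for either promoter junction. After subcloning, sequence both junctions, using a puromycin-to-mCherry product where the backbone is not downstream. I am confident your present screen would miss attL integrants, though I cannot say whether they will be a few or most of the thirty.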